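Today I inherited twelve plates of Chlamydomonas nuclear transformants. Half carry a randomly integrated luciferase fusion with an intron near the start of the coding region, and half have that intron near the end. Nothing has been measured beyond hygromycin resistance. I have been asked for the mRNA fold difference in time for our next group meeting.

Resistance doesn't tell me how many express, and that could be under 5% or about 80%. If I pool mostly silent colonies, RT-qPCR could flatten a difference that luciferase would catch. I'll therefore assay 160 clones per construct first. If few are active, I'll retest each top five and extract their RNA. My slide will show the ratio among top expressers, with the fractions expressing listed separately. Since this worry has little evidence behind it and results elsewhere are mixed, I'll check that mRNA follows activity and clears parental and no-reverse-transcriptase controls.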